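Two sharp peaks, half a cycle apart, often appear in the firing of thalamic neurons when alternating current is applied to the cerebellum. Averaged into one timing score, the peaks cancel and the cell appears unresponsive. Plotting the firing across the cycle reveals them. Any summary can lose an effect when its components disagree.

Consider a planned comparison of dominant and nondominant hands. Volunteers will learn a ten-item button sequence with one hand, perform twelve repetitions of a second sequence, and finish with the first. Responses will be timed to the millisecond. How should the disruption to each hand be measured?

These blocks also contain unlike components. Eye tracking suggests that people start adapting within two or three repetitions, and they probably need a similar period when the original returns. Adapted trials would water down the transfer value, and readjustment would be subtracted from it, much as one peak offsets the other. Both hands could seem less disrupted than they are.

Since these components follow one another, the remedy is to divide by time. Plot median correct reaction time per repetition. Define initial cost as a prespecified early window, two repetitions by default, minus the end of training. Define adaptation as early minus late transfer, allowing for drift in the last training block. Measure recovery from the return block, and compare hands on each quantity.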